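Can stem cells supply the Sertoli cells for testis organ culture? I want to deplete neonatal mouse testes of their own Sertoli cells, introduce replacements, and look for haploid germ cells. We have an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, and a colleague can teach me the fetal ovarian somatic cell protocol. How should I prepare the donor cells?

The usual approach is to run that protocol unchanged and trust the Y chromosome, but it gives female-like, Foxl2-high cells and hardly any Sertoli-like ones. Turning up FGF9 won't rescue it.

Leave 14 μM CHIR99021 in for the first two days after aggregating epiblast-like cells, because Nr5a1 induction needs WNT activation. Then, on day 4, inhibit WNT with 20 μM IWR1, alongside BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Run vehicle wells too. By day 8, you want more double-positive cells than with vehicle, plus higher Amh and lower Foxl2 among Nr5a1-positive cells. The culture will be mixed, so sort PDGFRα-negative cells bright for both reporters.

Is this sure to work for you? No, because function has been shown for just one reporter line. Those cells rebuild the seminiferous epithelium, and most well-engrafted tissues make haploid cells, though no mature sperm.

Go ahead with grafting if your markers shift toward male. Otherwise, check Nr5a1 induction and the inhibitor dose before using any testes.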